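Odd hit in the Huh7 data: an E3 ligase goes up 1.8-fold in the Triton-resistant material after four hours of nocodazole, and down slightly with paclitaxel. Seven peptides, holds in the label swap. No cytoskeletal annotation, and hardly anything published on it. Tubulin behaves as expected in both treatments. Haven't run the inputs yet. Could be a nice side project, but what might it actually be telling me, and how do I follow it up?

My best bet is that it moves onto another Triton-resistant structure, most likely actin or adhesions. Depolymerising microtubules releases GEF-H1, activating RhoA and building Triton-resistant stress fibres and focal adhesions. Another candidate is the nuclear envelope, which survives extraction and can recruit dynein and its partners in nocodazole. Alternatively, there is simply more ligase, or it associates with collapsed intermediate filaments. Mitotic arrest fits less well, since paclitaxel causes that too.

1. Check what moves with it in your existing data. Myosin II, vinculin and zyxin suggest contractility, while keratins, vimentin and plectin suggest intermediate filaments. Dynein, dynactin, BICD2 and LIS1 suggest the envelope. Confirm that the peptides are unique.
2. Run input, soluble and resistant fractions as equal cell equivalents, in three biological replicates. Many E3s control their own turnover, so if the input rises too, follow with qPCR and a cycloheximide chase.
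3. Sample at 0, 15, 30, 60 and 240 minutes, plus an hour after washout. A reversible shift within 30 minutes favours recruitment.
4. Add 10 µM Y-27632 for 30 minutes before and during nocodazole. If that blocks the shift, confirm with GEF-H1 knockdown.
5. Image intact and extracted cells, with and without nocodazole. Look for a nuclear rim and co-stain with paxillin and phalloidin, then keratin and vimentin if nothing matches. Use a weakly expressed tagged construct if antibodies are poor.

If it redistributes to a recognisable structure, you have a reasonable side project. I would then knock it down and compare rescue with wild-type and catalytically dead ligase before hunting substrates.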